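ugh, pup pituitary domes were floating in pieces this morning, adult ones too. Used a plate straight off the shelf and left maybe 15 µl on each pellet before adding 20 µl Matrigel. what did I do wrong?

Most likely the Matrigel got too dilute. Adding 20 µl to 15 µl of leftover medium gives about 57% gel, less once you count the pellet, and that can be soft enough to break up overnight. The unwarmed plate probably made it worse, because the drops spread and set slowly. With both ages affected, I wouldn't blame the cells.

Next time, remove nearly all the supernatant, finishing with a P10 or P20, and aim for at least 70% Matrigel. That means leaving about 5 µl for your 20 µl. If the pellet is too tiny to risk it, leave the 15 µl, add 45 µl Matrigel and plate two domes. Keep the gel and tube on ice, and mix without making bubbles.

Warm a tissue-culture-treated plate at 37°C for at least an hour, or overnight, and check that it isn't an ultra-low-attachment one. Put 20 to 30 µl drops in the centre of dry wells and let them set in the incubator for 20 to 30 minutes, inverted if you like. Then run warm medium slowly down the wall, since cold medium or a direct jet can wreck a good dome.

Today's cultures are probably salvageable, provided the medium isn't cloudy. Collect the pieces and medium with a BSA-coated tip, keeping pup and adult separate, and top up with ice-cold basal medium. Pipette gently, spin at about 300 g for five minutes at 4°C, and remove the liquid and loose gel. If cells are trapped in a hazy layer, repeat the cold wash. Re-embed in fresh Matrigel, with 10 µM Y-27632 in the medium for two or three days.

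Plate a cell-free dome of undiluted Matrigel alongside. If even that falls apart, switch to a new aliquot thawed overnight on ice. If it lifts off in one piece, try a different batch or brand of plate.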